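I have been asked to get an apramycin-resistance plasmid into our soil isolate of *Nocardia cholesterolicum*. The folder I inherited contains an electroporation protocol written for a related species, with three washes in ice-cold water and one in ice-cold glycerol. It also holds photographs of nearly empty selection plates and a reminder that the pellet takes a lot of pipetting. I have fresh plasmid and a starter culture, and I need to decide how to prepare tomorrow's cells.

Colony counts depend on how cells tolerate washing, and cold washes can make this species clump and transform poorly. That stubborn pellet makes me doubt the borrowed protocol. Clumps probably shield cells from DNA, so voltage changes can wait.

I will do all four washes at room temperature, inspect each resuspension, ice only the finished cells, and pulse them straight away. The evidence comes from one strain and does not prove the cause. To check, I will split a culture between both wash temperatures, match densities and final chilling, and compare clumping and transformants per microgram.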